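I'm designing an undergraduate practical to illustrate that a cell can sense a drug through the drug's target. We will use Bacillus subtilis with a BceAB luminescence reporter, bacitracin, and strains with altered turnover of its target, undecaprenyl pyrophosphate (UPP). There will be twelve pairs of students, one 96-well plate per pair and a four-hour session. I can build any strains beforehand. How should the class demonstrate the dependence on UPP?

You need to change one ingredient inside a cell and attribute the outcome to it. Since pathways are connected, the change may spread, and a bare difference in signal won't reveal whether it did. The tempting exercise is to overproduce the UPP phosphatase BcrC and admire the shorter bar. Students could then reach the expected conclusion from evidence that doesn't support it.

That manipulation can halve the light even with drugs that don't bind UPP, while the cultures look perfectly healthy. Why is unknown, and it isn't consistent across labs, so check your own strains in a pilot.

Have the class measure how much drug is needed. Give each pair the parent, the overproducer and a bcrC deletion, which should accumulate UPP and may give the clearest contrast. They should test bacitracin and the lipid II binder mersacidin, each in a wide subinhibitory series including zero, and read luminescence per OD after about 30 minutes. Pool the plates, scale each curve from 0 to 100%, and estimate half-maximal doses. The demonstration succeeds if the deletion shifts only the bacitracin curve leftward.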